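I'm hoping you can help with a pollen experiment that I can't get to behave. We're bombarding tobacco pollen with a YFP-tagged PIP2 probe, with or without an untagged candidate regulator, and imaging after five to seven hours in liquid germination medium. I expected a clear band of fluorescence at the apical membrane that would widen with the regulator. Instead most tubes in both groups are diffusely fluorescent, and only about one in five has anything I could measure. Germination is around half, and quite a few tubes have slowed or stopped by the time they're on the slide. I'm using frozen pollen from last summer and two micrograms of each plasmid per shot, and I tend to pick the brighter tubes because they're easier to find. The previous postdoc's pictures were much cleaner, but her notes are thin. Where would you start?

I'd start with less probe DNA and dimmer tubes. Excess PIP2 probe floods the cytosol, hiding the membrane band, and sequesters the lipid needed for tip growth. Choosing bright tubes selects for both problems.

Try 0.25, 0.5 and 1 µg of probe per shot, keeping total DNA constant with empty vector, and image at three to five hours. Score only tubes that are still elongating, using a confocal section through the middle and a fixed brightness window for both groups. If the dim tubes on your existing setup already show a rim, you have your explanation.

The pollen is my second suspect, since half germinating is workable but not great. Compare it with fresh pollen, with and without bombardment, in freshly made medium. Poor growth without bombardment points to pollen or medium. If tubes stall only after mounting, use cut tips and a coverslip spacer, or grow them on a thin layer of solidified medium.

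Should even dim, growing tubes stay diffuse, sequence the probe plasmid and compare it with the postdoc's stock. Her raw image files may also preserve the laser and gain settings, which would tell you how faint her tubes were.

Once the probe works alone, add the regulator back at 0.5 to 2 µg, and measure band length blind in about thirty tubes per group across three bombardments.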